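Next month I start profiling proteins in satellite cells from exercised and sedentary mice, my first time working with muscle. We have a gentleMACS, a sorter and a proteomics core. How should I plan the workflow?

I'd sort fresh cells and use low-input, label-free DIA proteomics, with five or six mice per group. Agree on input and lysis buffer with the core now, then practice on two spare mice. Expect roughly 100,000 cells from both hindlimbs, with considerable variation.

For training effects, use about four weeks of wheel running and collect 24 to 48 hours after locking the wheels. Choose a treadmill for controlled intensity or acute responses. Match age and sex, and process both groups each day.

Trim fat and tendon, mince, and run the gentleMACS with Miltenyi's skeletal muscle kit for about an hour at 37°C. Collagenase II plus dispase is a good alternative if yields disappoint. Filter through 70 and 40 µm strainers, then keep everything cold. Using a 100 µm nozzle, sort live singlets negative for CD31, CD45 and Sca-1 and positive for integrin α7 or VCAM1. Check an aliquot by Pax7 staining, aiming above 90%.

Collect equal numbers, around 20,000 to 50,000, in low-binding tubes. Keep serum and BSA out of the final wash and collection buffer because they swamp the signal. Freeze, then prepare everything together by SP3 or the core's one-pot method, and randomize injections.

Isolation itself starts activating satellite cells, so keep timing identical and freeze one muscle per mouse in chilled isopentane to validate hits on sections. If activation masks the exercise effect, consider lightly fixing the tissue before digestion so the cells cannot respond. Conditions for cartilage (0.1% paraformaldehyde, 2 hours, 4°C) may not suit muscle, so pilot cell yield, sort staining and protein recovery first.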